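Seeing few plant cells glow in both of two reporter colours, you might conclude that very few viral genomes start replicating in each cell. But that arithmetic presumes that the colours have equal chances. If one is scarcer, doubles become rare anyway, and you undercount the founders.

Something similar befalls people calibrating voltage dyes. They compute their voltage scale from presumed ion permeabilities, and overly generous sodium and chloride values squeeze the scale, so that later signals translate into too few millivolts. Each analysis locks one dial, and another turns to compensate.

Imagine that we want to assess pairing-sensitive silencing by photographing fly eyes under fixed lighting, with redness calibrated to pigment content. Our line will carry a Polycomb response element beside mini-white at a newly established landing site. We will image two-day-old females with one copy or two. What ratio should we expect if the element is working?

Any number you offer locks a dial, namely what two copies would do unaided, and the apparent silencing shifts to make up for it. If you said "less than two", doubling is your version of equal colours or textbook permeabilities.

With extracted pigment, bare mini-white doubles at some sites and goes several times higher at others, for reasons still unknown. We should suspect that here as well. A working element might then give a twofold or even threefold rise, and you would call it inactive.

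So expect a smaller rise than the empty reporter gives, whatever that proves to be. Put the fragment-free reporter at the same site and photograph all four genotypes at matched age and sex, checking that the darkest stay within the calibration. Then divide the test heterozygote/homozygote ratio by the control ratio. Silencing should bring that score clearly above 1.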